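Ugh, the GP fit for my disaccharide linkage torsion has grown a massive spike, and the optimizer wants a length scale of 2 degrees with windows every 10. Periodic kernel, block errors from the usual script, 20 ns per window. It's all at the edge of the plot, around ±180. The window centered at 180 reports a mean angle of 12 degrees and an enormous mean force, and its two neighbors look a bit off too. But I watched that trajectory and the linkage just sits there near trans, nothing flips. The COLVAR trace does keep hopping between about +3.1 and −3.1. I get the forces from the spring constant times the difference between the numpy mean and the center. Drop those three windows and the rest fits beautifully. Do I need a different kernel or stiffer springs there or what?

Neither, your average is ignoring periodicity. Values near +3.1 and −3.1 radians are almost the same angle, but numpy averages them toward zero, giving that bogus 12 degrees. The GP then shrinks its length scale to fit the false force.

1. Wrap each frame's displacement with `d = (theta - center + np.pi) % (2*np.pi) - np.pi`, all in radians.
2. Use `-k*d.mean()` as the free energy gradient, located at `center + d.mean()`, with k per radian squared.
3. Recompute the block errors from `d` too, since the hopping corrupted them.
4. Do this for every window and refit from fresh hyperparameters, with the period fixed at 2π.

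The spike should vanish without rerunning anything. As a check, the gradients should integrate to zero, within error, around the full circle.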